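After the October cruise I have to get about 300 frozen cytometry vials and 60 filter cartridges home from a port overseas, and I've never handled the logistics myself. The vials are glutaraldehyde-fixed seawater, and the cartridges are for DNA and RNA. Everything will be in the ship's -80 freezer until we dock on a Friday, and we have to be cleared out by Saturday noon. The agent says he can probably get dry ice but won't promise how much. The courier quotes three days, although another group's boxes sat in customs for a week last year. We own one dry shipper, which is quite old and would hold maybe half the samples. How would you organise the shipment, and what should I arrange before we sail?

I'd use a specialist cold-chain courier that replenishes dry ice in customs, and send two consignments with replicates split between them. Plan for ten days in transit.

1. Book a Friday quayside pickup, with dry ice supplied by the courier. Ideally, they store everything frozen and ship on Monday. Arrange a local -80 freezer as a fallback, or ask whether samples can stay aboard until a better port.
2. Test the dry shipper now by charging it and weighing it daily for two weeks. If it holds, use it for the cartridges, since RNA is most vulnerable. Confirm a liquid nitrogen supply, and pour off all free liquid before shipping.
3. Order thick, vented insulated boxes and allow roughly 3 to 5 kg of dry ice per box per day. Dry ice flies as UN1845 and needs a trained shipper.
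4. Settle collection, export and import permits, including any Nagoya requirements. Have a customs broker review the paperwork and your safety office classify the fixed samples.
5. Take an RNA preservative such as RNAlater and add it to the cartridges before freezing, if your extraction allows, so they can survive a thaw.

Box and inventory everything before docking, add low-temperature loggers, and have someone at home ready to chase customs and receive the shipment.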